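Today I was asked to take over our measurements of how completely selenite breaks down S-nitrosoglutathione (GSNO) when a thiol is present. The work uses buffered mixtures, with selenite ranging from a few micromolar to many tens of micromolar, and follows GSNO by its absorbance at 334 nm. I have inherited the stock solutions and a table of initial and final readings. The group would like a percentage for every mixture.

I need time courses before I quote percentages. From about 10 µM selenite upward, GSNO can disappear entirely before secondary products push the absorbance back up to a plateau. Removing A500 leaves some of that signal, so the table could show complete reactions as half finished.

I will collect spectra twice a minute for half an hour, plot A = A334 − A500, and use (A_start − A_min)/A_start, noting when the minimum occurs. Wherever absorbance recovers, I will write "at least" and look for disappearance of the 334 nm band before calling decomposition complete.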